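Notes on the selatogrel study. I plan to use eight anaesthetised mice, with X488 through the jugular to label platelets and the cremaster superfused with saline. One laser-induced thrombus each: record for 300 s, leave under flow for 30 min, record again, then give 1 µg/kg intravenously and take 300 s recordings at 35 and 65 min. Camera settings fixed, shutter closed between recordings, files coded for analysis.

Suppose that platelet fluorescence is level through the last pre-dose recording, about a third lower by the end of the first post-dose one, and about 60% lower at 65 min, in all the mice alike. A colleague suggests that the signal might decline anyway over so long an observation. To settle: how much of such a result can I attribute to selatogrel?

Bleaching or natural shedding could lower the signal, so the question is whether either fits the timing. The last pre-dose recording is level over 300 s, with the same illumination and a thrombus only about five minutes younger. The next loses a third in the same length of time. Bleaching should affect both recordings similarly, and the closed shutter prevents it in between. Spontaneous shedding would have to begin abruptly, just after dosing, in all eight mice. That is implausible, whereas prompt disaggregation is what an intravenous P2Y12 antagonist should produce.

The further fall by 65 min fits continued drug action, but five level minutes cannot exclude some slow loss over the next half hour. I would need time-matched vehicle mice to put an exact figure on that later share, although it cannot undo the early result.

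I can attribute essentially all of the prompt one-third fall to selatogrel and conclude that it reduces established platelet thrombi. I will report 60% as the total decline observed by 65 min.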